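Dear colleague,

Markers are often shared by cells that their discoverers never examined. In inflamed mouse skin, for instance, cells that probably belong to another lineage can display several macrophage markers, look like macrophages and arrive when macrophages should. Each observation seems to confirm the last, but both populations pass every test, and macrophages get credit for the others' work. Agreement helps only if some test could tell the candidates apart. That brings me to your project.

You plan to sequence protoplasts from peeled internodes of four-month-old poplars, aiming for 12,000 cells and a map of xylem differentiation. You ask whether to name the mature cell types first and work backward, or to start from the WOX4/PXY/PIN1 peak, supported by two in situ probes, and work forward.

Working forward relies on just such a set of shareable traits. Your equivalent of the false macrophage is ray parenchyma, which expresses those genes and lies close enough to the cambium to satisfy your probes. Peeling will take most initials away, so your starting cluster could really be the end of the ray lineage, with its arrows reversed.

Other groups have had mixed results, so find out in your own trees by working backward. Freeze part of each internode and laser-dissect rays, vessels and fibers in triplicate, allowing about six times longer for rays. Match clusters to these whole transcriptomes, requiring correlation and shared upregulated genes to agree, and leave the arrows off until all three endpoints are named.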